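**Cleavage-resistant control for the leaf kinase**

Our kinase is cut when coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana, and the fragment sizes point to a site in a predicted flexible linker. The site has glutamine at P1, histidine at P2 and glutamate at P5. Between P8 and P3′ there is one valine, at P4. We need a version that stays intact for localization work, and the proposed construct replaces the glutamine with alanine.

A hurried design that also replaced P2 as a precaution would alter the kinase more than this site calls for. That extra change is useful when P5 is valine, because the alanine introduced at P1 can then apparently act as P1′ for a cut one residue upstream. Our P5 is glutamate, so proceed with the single substitution.

1. Write out the mutant from P8 to P3′. Use the mutant because the substitution itself can supply part of a new site.

2. Shift the cut one and two residues each way, looking for valine at P4 together with alanine, serine, glycine or threonine at P1′. These shifts bring the original P6, P5, P3 or P2 into the P4 position. None is valine in this kinase, so no alternative register qualifies.

3. Change the P1 glutamine to alanine and keep the histidine. This removes the preferred P1 residue while keeping the protein close to wild type.

4. Put a different tag on each end of both the wild type and the mutant. One cleavage product may barely accumulate, so a lone tag can miss cutting.

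5. Express each construct with active and with inactive protease in the same experiment. Cleavage of the wild type shows that the enzyme is working, and the inactive enzyme reveals unrelated breakdown bands. Include separately expressed fragments as size markers.

6. Score the mutant by whether protease-dependent fragments are absent. A surviving full-length band is insufficient, because partial cleavage also leaves one, and a sequence check only predicts resistance.

7. If the wild type is cut and neither tag reveals mutant fragments, use the single mutant for localization. No further substitution is needed.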